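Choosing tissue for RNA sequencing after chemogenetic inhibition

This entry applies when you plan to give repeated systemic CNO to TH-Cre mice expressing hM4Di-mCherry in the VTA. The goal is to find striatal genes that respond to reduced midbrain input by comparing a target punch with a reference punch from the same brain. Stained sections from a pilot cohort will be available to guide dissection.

The natural first choice for a reference is wherever fusion staining looks empty. However, unfused mCherry can label striatum that the fusion leaves faint, and CNO acting at cell bodies could reduce input there. An affected reference could cancel out real expression changes.

1. Include several pilot mice per construct, fusion and unfused. Match serotype, promoter, titer, injection and expression time, since each can alter labeling.

2. Stain corresponding sections together and image them identically, so processing doesn't create a difference.

3. Compare dorsal striatal label against VTA and nigral cell counts, because extra fibers might come from different neurons. If the populations differ, co-express a distinguishable cell filler with the receptor before choosing punches.

4. With matching populations, use the fusion boundary if the maps agree and the mCherry boundary if it is wider. Seek a reference outside it, because everything inside is potentially affected.

5. Measure dopamine release at that site in intact mice with and without CNO, since staining cannot establish sparing. If release is unchanged, use the site. If it drops, or no site qualifies, compare each region with the same region from CNO-treated mCherry-only mice.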